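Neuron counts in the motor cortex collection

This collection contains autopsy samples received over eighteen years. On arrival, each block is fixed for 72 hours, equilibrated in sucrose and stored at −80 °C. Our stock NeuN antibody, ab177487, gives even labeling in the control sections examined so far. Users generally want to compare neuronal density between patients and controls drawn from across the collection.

A hasty analysis would treat eighteen years of storage as eighteen years of fixation and correct for an exposure that never happened. Tissue left in formalin for five years or more can lose ab177487 labeling, making ab104224 at 1:5,000 the better starting choice. Our blocks left fixative after 72 hours, so follow the routine procedure.

1. Keep ab177487 at the established dilution, because it already performs well in tissue prepared this way.
2. Include an early and a recent control block in the first run. Experience with fixation effects varies between laboratories, and this checks our own material directly.
3. Mix patients and controls within batches, and hold retrieval and development constant, so that processing cannot imitate disease.
4. Count systematically sampled fields on coded slides, because choosing fields by eye introduces bias.
5. Inspect sparse areas with cresyl violet, which helps distinguish missing neurons from unlabeled ones.
6. Compare groups using one density per donor, since fields from one brain are not independent. Omit fixation duration from the model because it does not vary.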